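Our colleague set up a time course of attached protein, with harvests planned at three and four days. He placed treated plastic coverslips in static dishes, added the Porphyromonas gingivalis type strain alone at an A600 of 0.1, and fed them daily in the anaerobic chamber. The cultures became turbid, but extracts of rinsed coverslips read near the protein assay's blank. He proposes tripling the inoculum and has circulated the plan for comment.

Review: The next attempt should use a tenth of the original inoculum. Tripling it assumes that more suspended cells produce more attached ones, whereas crowded P. gingivalis cultures can form weaker biofilms or fail to form any. The turbidity suggests that growth was adequate and attachment was lacking.

He should dilute washed cells to an A600 of 0.01 in pre-reduced brain heart infusion with hemin and menadione. The required stock is 0.01 times the final volume, divided by the stock reading, so 30 mL takes 0.5 mL of a stock at 0.6. He can still exchange about three-quarters of the medium every day, then rinse once, gently, at harvest.

No particular gain can be promised, as this behavior has been noted by one group and never quantified. He should therefore run 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures, judging rinsed coverslips by crystal violet above a medium-only control. The default applies to 72 hours, so his four-day harvest needs its own check.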